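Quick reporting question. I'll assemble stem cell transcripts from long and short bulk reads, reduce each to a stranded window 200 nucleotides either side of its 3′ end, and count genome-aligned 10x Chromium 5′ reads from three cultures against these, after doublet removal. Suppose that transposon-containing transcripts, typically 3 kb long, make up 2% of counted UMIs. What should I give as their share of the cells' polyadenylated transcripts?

I first need to compare where the reads fall with where they are counted. In Chromium 5′ chemistry, reverse transcription starts at the poly(A) tail, but the barcode and UMI are attached at the other end by template switching. After fragmentation, the sequenced pieces lie within roughly the first 100 to 600 nucleotides of the RNA. The window, however, covers only its last 200 nucleotides, plus downstream sequence.

For a 3 kb transcript, that window begins around position 2,800, more than 2 kb beyond the expected reads. A normal full-length molecule therefore goes uncounted. A 500-nucleotide transcript has a window beginning around position 300, so it is counted readily. The denominator will be dominated by short RNAs, such as abundant ribosomal protein transcripts. Long transcripts will register mainly through degraded RNA, premature template switching or internal start sites, probably at a small fraction of their normal efficiency. This bias doesn't cancel in a percentage, and all three cultures will reproduce it.

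I also wonder about misplaced 3′ ends, but long reads should usually locate those to within tens of nucleotides, which the window accommodates. Even perfect ends would leave the kilobase gap intact.

How much could the length bias matter? Purely as an illustration, if these transcripts were counted at a tenth of the average efficiency of the rest, an observed 2% would correspond to about 17%. The real efficiency is unknown, and short overlapping transcripts could contribute some of the counts, so I can't derive a correction.

I wouldn't give any share from these counts. The 2% describes only UMIs in those windows and probably understates the true share substantially. I would recount the existing reads against stranded windows covering the first several hundred transcribed nucleotides, or against full transcript models, handling multimapping repeats explicitly. I would then report that fraction, checked against length-normalized bulk estimates.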